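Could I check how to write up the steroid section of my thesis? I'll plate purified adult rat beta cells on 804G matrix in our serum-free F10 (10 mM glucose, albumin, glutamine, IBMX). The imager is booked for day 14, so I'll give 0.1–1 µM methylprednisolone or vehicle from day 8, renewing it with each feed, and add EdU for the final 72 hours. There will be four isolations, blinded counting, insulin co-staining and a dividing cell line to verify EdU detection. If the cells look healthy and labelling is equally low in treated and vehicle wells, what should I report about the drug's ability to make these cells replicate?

Several explanations for a false negative are already covered. The dividing line verifies EdU chemistry, insulin staining identifies the cells, and blinding and four isolations limit counting bias and preparation effects. Renewed dosing makes drug depletion unlikely, and healthy cultures argue against gross toxicity. None of these shows that the beta cells can still respond when treatment begins.

The cells first spend a week without steroid in serum-free medium. Adult beta cells differ in glucose responsiveness and readiness to divide, and a recruitable minority could lose that readiness during culture while remaining attached and insulin positive. Matrix, glucose and IBMX support the cells but do not guarantee that they retain their initial state.

Treatment then runs from day 8, whereas EdU is present only from day 11. Any cells that respond promptly, complete DNA synthesis and return to rest will be unlabelled, as will their daughters. The schedule therefore detects only replication that can be triggered late and is still occurring after three days of exposure. Glucocorticoids are usually expected to restrain growth, which makes a null result easy to accept, but that expectation does not exclude a temporary stimulatory effect in purified beta cells.

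The defensible report is that 0.1 to 1 µM methylprednisolone, started on day 8, did not detectably increase EdU incorporation during days 11 to 14. It should not say that the drug cannot induce replication. A missed response is a substantial risk, though these data would not demonstrate one.

To address the broader claim, add drug and vehicle arms beginning just after attachment, and cover both treatment schedules from their first dose with successive EdU windows in parallel wells. Wells fixed earlier can be stored and imaged together on day 14, so the booking need not dictate the biology.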